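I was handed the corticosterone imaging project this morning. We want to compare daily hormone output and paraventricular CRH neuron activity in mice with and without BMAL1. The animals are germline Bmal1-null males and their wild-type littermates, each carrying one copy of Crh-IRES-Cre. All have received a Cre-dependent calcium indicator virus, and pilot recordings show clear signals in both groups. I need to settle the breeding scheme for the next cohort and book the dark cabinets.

Most people would keep Cre heterozygous and compare littermates, and that is my first thought too. Is there any reason to change it?

There would be if I needed Crh-IRES-Cre to excise floxed Bmal1. One copy can leave BMAL1 in paraventricular CRH neurons and preserve the corticosterone rhythm, which calls for two-copy knockouts and homozygous Cre-only controls. Labs have had mixed results with that, so anyone using a floxed allele should check by co-staining CRH and BMAL1.

My mutants, however, inherit two null alleles. Their cells lack functional BMAL1 whatever Cre does. Cre only switches on the indicator, and the pilot signals show that it is doing so. A second copy cannot make this knockout more complete.

I will keep the usual scheme, crossing Bmal1 heterozygotes with Cre supplied by one parent, and selecting one-copy null and wild-type pups. I will record and collect feces in constant darkness and analyze each mouse separately. Any difference will reflect whole-body BMAL1 loss, so I won't attribute it specifically to CRH neurons.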